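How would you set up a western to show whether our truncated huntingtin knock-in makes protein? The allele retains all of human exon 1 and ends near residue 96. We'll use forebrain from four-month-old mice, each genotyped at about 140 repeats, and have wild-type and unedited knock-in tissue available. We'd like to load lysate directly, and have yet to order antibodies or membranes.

Repeat drift through breeding is a common concern, but you have sized the repeat in every animal.

The harder matter is choosing reagents for a scarce, shortened protein from its sequence alone. Sequence tells you that a binding site exists, but not whether it will be available on a blot. Your long glutamine tract makes the anti-polyglutamine antibody 1C2 look ideal, yet it can miss this fragment, leaving you to conclude that you had made a knockout.

Order mEM48, which detects the soluble and aggregated forms, and nitrocellulose, since PVDF can lose exon 1 huntingtin. Sonicate in RIPA with protease inhibitors, run whole lysate on 4-20% Tris-glycine, and transfer the stacking region too.

Experience elsewhere is mixed, so verify your stock by titrating from 1:50 against wild-type and repeat-matched exon 1 transgenic lysates. The transgenic lane also locates the band, which runs near 50 kDa on this gel but can approach 100 kDa on Tris-acetate. It must be absent from wild type. Compared with unedited knock-ins, your mice should keep that band and lose the full-length mutant protein and larger fragments.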